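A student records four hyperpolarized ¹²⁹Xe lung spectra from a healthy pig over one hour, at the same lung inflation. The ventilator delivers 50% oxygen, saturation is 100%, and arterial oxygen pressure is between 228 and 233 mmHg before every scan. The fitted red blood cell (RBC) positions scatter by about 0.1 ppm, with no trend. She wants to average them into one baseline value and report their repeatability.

Question 1. Arterial oxygen pressure stayed within 5 mmHg across the scans. Why does that matter?

Answer. In pigs, the RBC shift appears to fall with rising oxygen pressure even in saturated blood, by roughly 2 ppm between 40% and 100% oxygen. Pooling scans from different oxygen levels would therefore count a physiological change as measurement error. Her scans share one level, so that problem is absent.

Question 2. Could the small remaining pressure differences account for her scatter?

Answer. They could contribute very little. At a provisional slope of 0.01 ppm per mmHg, her highest and lowest pressures would put the peak only about 0.025 ppm either side of the middle value. That is well below the scatter, which she can treat as ordinary measurement variation.

Question 3. How should she proceed?

Answer. She should average the four positions as planned and give their standard deviation as the repeatability within this session. No oxygen correction or calibration is needed. She can list the inspired oxygen and arterial pressure with the other scan conditions.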